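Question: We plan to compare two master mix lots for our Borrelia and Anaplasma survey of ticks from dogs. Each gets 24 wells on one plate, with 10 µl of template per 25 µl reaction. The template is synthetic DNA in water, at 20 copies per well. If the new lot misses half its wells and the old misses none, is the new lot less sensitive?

Best answer: So much template would usually make me hesitate, since whatever accompanies a target can stall the reaction that detects it. Extracts of ticks taken off animals, even flat ticks, can blank out either target completely at that volume. Labs differ on this, so surveys should start at 2 µl and check by counting failed spikes across dozens of extracts.

But that requires something from the tick to reach the well, and yours receive only DNA and water. Keep the 10 µl, use one template dilution for both lots, and include the usual no-template controls. That result would show that the new lot is less sensitive.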